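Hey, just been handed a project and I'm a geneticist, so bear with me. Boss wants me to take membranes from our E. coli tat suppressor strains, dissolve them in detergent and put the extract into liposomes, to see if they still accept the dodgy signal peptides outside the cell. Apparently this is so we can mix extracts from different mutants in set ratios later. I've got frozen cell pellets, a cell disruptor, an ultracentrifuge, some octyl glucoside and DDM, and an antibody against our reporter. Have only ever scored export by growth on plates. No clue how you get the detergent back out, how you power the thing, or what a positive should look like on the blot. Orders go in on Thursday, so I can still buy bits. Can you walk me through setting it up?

I'd start with inverted membrane vesicles, which test your suppressors outside the cell without detergent. For liposomes you'll need to add back MPIase, a glycolipid that Tat requires and that is probably lost during reconstitution. Tell your boss before Thursday, since you'll have to request or purify it, along with F0F1-ATPase for power.

Order proteinase K, PMSF, NADH, ATP, creatine phosphate, creatine kinase, CCCP, ACMA, Triton X-100, E. coli polar lipids, dioleoylglycerol and Bio-Beads SM-2. Borrow a sonicator and extruder. You also need reporter precursor, either purified from a tat deletion strain or made with a cell-free kit.

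Resuspend the pellets in cold 50 mM HEPES pH 7.5, 50 mM KCl, 5 mM magnesium chloride and 250 mM sucrose. Disrupt at about 8,000 psi, clear at 10,000 g for 10 minutes, then pellet at 150,000 g for an hour and freeze concentrated aliquots. These vesicles are inside out, so export becomes import. Overproducing Tat is usually necessary, so you may need to regrow your strains.

Mix about 100 µg of vesicle protein with 100 nM precursor in 50 µL, and power it with 5 mM NADH or ATP. Quenching of ACMA fluorescence confirms proton pumping. After 30 minutes at 37 °C, digest with 0.2 mg/mL proteinase K for 30 minutes on ice, stop with 2 mM PMSF and blot beside 10% input.

A positive is a protected band, often faint and slightly smaller through signal cleavage. In liposomes it may stay uncleaved, which still counts. It should vanish with 50 µM CCCP, 1% Triton or tat deletion vesicles. Get wild-type Tat working with a normal signal peptide first, because plates detect far less transport than blots do.

Then solubilise membranes at 5 mg/mL in octyl glucoside (try 1.5%) for an hour on ice. Ultracentrifuge and mix the supernatant with 1 µM F0F1 and detergent-saturated liposomes at about 20:1 lipid to protein by weight. Remove the detergent with three changes of Bio-Beads, about 80 mg/mL each, one overnight, then pellet.

Mix these 4:1 by phospholipid with liposomes carrying 25% each of MPIase and dioleoylglycerol (which stabilises the gradient), giving about 5% each. Freeze, thaw and sonicate three times, extrude through 0.4 µm pores and recheck pumping. Assay with ATP, regenerated by creatine phosphate and kinase. This isn't routine yet, so first test wild type with and without MPIase.

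If that fails, co-expressing the alleles from tunable promoters and making vesicles gives you approximate ratios, measurable by blot.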